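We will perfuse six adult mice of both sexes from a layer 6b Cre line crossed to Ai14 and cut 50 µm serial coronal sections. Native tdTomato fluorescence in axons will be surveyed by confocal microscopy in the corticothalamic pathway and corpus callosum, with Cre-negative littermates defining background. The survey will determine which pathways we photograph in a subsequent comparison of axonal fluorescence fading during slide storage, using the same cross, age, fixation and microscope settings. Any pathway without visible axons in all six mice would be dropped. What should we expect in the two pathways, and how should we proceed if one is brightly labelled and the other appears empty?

The expectation follows from the cells labelled. Layer 6b includes corticothalamic neurons, and tdTomato from Ai14 fills axons well enough to be seen without amplification in fixed 50 µm sections. Fibres are therefore likely in the internal capsule and thalamus, particularly its higher-order nuclei. Callosal projections arise mainly from layers 2/3 and 5, so the midline callosum should be sparsely labelled or empty. The balance depends on the unnamed Cre line, and labelled processes running just beneath the cortex need not be crossing fibres.

Suppose, then, that the thalamic pathway is bright and the callosum appears empty. Failed recombination or a general loss of fluorescence during fixation is excluded by the bright pathway in the same brains. A missed tract is implausible with serial sections through six animals, and the Cre-negative littermates distinguish labelling from white matter autofluorescence.

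The remaining possibility is that a few fine callosal axons lie below the detection limit of native fluorescence. That would matter for a claim that the projection does not exist, and antibody amplification might reveal them. Here, however, the survey only selects pathways in which to measure fading. The later comparison uses the same cross, age, fixation and microscope settings, so axons invisible now would offer no measurable starting signal then. Finding them with an antibody would not change the selection. The same reasoning holds if the pattern is reversed.

Dropping an empty pathway thus poses little risk to the storage comparison, and the survey should proceed as planned. The bright pathway is photographed, while one with no visible axons in any of the six mice is dropped and recorded as having no detectable native fluorescence under these conditions.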